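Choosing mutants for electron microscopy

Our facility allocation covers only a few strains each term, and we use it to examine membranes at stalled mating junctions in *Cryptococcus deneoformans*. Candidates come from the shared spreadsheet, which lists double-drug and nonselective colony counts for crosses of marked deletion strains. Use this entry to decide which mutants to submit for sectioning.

1. Calculate each cross's dilution-corrected ratio of double-resistant to total colonies, then divide by the wild-type ratio. Use this value, R, only for shortlisting, because it combines cell fusion with subsequent growth. Nuclei often merge early in this species, and its ability to form dikaryons does not ensure growth when they cannot. Losing KAR5 from just one parent can cost roughly two thirds to three quarters of the colonies despite normal cell fusion.

2. Image every shortlisted cross before booking, because this decides whether there are stalled junctions to section. Make one parent fluorescent and inspect about 100 tube-linked pairs after 24 hours. The fraction sharing signal, divided by the wild-type fraction, is F.

3. Submit strains with low F, since their partners meet but stay separate. A cross with both parents lacking PRM1 provides a fusion-defective control.

4. Redirect strains with low R and normal F to nuclear labeling and time-lapse imaging, since their junctions have already opened. R/F approximates relative outgrowth if pairing is equally frequent, but only following the products can confirm arrest or death.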